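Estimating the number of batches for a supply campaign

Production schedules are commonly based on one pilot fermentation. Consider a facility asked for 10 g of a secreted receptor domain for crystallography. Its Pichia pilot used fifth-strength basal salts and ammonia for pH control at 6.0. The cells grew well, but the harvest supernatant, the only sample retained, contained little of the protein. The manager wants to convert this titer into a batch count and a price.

Dividing the order by this titer could greatly overstate the batches required by mistaking destroyed protein for weak expression. Fifth-strength medium has a small nitrogen reserve, even under ammonia control, and proteolysis can consume the whole product too suddenly for daily testing to help.

Repeat the pilot with about 5 g/L ammonium chloride present before pH adjustment and inoculation. The remedy is based on limited experience, so verify it with ammonium assays and reducing gels at intervals of a few hours. Calculate the schedule from the new intact yield, allowing for purification losses.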